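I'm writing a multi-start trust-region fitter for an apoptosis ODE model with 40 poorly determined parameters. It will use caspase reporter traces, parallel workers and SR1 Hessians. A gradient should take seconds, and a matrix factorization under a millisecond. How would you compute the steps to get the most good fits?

Your curvature will be inferred from past gradients, so parts of it will be unreliable. The harder a solver works to exploit such information, the more it can act on features that aren't useful in the real objective.

With SR1, those may be directions of apparent downward curvature. Your timings invite an exact solver, but it could follow those leads and sacrifice starts that would otherwise fit the traces.

Exact steps can thus cost you successes per gradient evaluation, although this explanation is only probable and labs disagree about the effect. I would minimize in the plane containing the scaled gradient and Newton direction. When the scaled Hessian is indefinite beyond roundoff, replace the Newton direction with the eigenvector of its most negative eigenvalue. Then test that against an exact solver from identical initial guesses. Compare how many runs land within two negative log-likelihood units of the best found, and at what gradient cost. Keep the plane unless it clearly loses.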